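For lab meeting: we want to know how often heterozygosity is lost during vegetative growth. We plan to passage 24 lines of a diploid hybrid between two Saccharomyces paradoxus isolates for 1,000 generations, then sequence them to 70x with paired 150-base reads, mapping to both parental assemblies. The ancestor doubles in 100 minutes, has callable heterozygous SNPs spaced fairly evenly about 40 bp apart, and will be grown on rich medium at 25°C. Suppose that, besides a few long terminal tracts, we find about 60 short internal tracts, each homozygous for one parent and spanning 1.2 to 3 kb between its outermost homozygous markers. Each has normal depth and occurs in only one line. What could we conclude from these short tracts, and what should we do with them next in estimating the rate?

Short internal homozygous tracts are ordinarily read as mitotic gene conversions. That reading assumes that the genotypes are reliable, that two copies remain, and that the changes arose during passage.

Miscalling is a serious concern when a tract rests on one or two markers. Here each spans about 1,200/40 = 30 to 3,000/40 = 75 marker intervals, covered at 70x by many independent read pairs, so random error is not credible. Mapping to both parents limits reference bias, and a systematic mapping fault or ancestral homozygosity should recur across lines, whereas each tract is unique. A deletion would halve the depth, which is normal.

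Meiosis also produces conversions of this size, but rich medium disfavors sporulation, and meiosis followed by selfing would leave much of the genome homozygous. Only a few long terminal tracts are present.

The absence of tracts below 1.2 kb deserves thought, since these markers could resolve much shorter conversions and some would be expected. A minimum-length or marker-count filter may be responsible. That would make the count incomplete without undermining the tracts found.

The tracts can therefore be accepted, with high confidence, as independent, copy-neutral losses of heterozygosity during vegetative growth, most likely by gene conversion. They should all be counted, with no need for individual validation. The rate is 60/(24 × 1,000) = 0.0025 internal events per genome per generation. An approximate 95% Poisson margin is 1.96 × √60/24,000 ≈ 0.0006.

Report that rate separately from the terminal events, which probably reflect crossovers or break-induced replication. State the smallest tract the pipeline could call, because the estimate covers only events above that limit.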